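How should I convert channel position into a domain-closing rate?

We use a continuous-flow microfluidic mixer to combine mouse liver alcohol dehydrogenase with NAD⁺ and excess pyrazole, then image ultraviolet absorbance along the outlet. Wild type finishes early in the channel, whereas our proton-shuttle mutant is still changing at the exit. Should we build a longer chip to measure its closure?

Best answer: Try different ligands before building anything. Your absorbance reports the pyrazole adduct, whose formation requires proton loss after binding. A broken shuttle can make that first-order step limiting at any pyrazole concentration, in any mixer.

Image tryptophan fluorescence instead, convert distance to time using flow velocity, and compare concentration series of pyrazole, trifluoroethanol and caprate in both proteins. Closure that precedes ligand binding must have the same constants throughout, so a delay unique to pyrazole implicates its chemistry. Estimate closing and reopening by modeling the fastest ligand's profiles, remembering that it too may add delay.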